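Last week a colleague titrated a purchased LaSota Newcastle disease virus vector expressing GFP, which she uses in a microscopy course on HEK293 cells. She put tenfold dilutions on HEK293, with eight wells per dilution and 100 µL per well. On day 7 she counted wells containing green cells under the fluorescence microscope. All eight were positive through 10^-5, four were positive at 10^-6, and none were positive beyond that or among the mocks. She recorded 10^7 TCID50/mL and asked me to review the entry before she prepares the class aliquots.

Her entry can stand. HEK293 titers of LaSota vectors become doubtful when wells are judged by cell damage. A vaccine construct may leave only a few rounded cells, so infected wells are called negative and the titer comes out low, even if a GFP version reads well on the same line. That situation calls for adherent Vero cells in serum-free VP-SFM, scored for aggregates and monolayer disruption.

She, however, scored fluorescence, which reveals infection whether or not the cells change shape. The reporter is also the very stock she will use, on the same cells, so she is not relying on it to vouch for another construct.

That leaves the arithmetic. The last fully positive dilution is 10^-5, and the positive fractions from there onward sum to 1 + 0.5 = 1.5. With tenfold steps and a 0.1 mL inoculum, the log10 titer is 5 + (1.5 − 0.5) − log10(0.1) = 7. She should label the tubes 10^7 TCID50/mL, note the cells and readout, and prepare the aliquots as planned.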